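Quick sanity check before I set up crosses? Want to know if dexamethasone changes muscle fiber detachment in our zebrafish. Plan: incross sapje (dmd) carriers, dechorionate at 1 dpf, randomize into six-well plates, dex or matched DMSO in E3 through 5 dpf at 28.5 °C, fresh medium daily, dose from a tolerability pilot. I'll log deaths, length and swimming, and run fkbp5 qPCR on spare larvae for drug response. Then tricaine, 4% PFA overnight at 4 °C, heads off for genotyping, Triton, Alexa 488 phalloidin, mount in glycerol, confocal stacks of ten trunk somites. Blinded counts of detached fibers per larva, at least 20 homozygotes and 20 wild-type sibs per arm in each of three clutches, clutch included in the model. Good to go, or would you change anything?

Because sapje is recessive, about a quarter of each clutch will be homozygous and a quarter wild type. Twenty of each per arm therefore requires roughly 160 embryos per clutch on average, and nearer 220 allows for chance, losses and qPCR larvae. That is achievable with productive pairs. Randomizing before genotypes are known is sound, and genotyping afterward avoids selecting mutants by the very phenotype that treatment might alter. Fixed heads generally provide enough DNA for a short amplicon.

The readout could mislead if dexamethasone changed the label independently of muscle damage. However, phalloidin binds filamentous actin and shows retracted fibers directly, so counts depend little on brightness or muscle thickness. Overnight formaldehyde fixation followed by Triton suits this stain, and the protocol contains no methanol step to spoil binding. Anesthesia before fixation limits struggling that could tear fragile fibers, while wild-type siblings would reveal damage caused by handling or the drug alone.

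Detachment depends on contraction, so a drug that reduced movement or delayed growth could appear protective. The swimming and length records address that possibility, and the death log would expose substantial differential loss of larvae. A null result caused by poor exposure is also unlikely to go unnoticed, since dechorionation, daily renewal and the tolerability pilot support delivery, and fkbp5 induction confirms a glucocorticoid response. Treatment from 1 dpf begins before most detachment develops, and by 5 dpf untreated mutants should have enough lesions for a change in either direction to be measurable. Counting per larva across a fixed number of somites, with clutch in the model, fits the question.

None of these risks is serious enough to justify altering the design, so the crosses can go ahead as planned. There is good reason to be confident that the experiment will show whether this dose appreciably changes fiber detachment at 5 dpf, with the measurements already included indicating whether any difference might be secondary to altered growth or activity.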